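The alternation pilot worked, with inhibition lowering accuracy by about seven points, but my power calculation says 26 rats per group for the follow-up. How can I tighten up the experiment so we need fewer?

Test each rat under both inhibition and vehicle, and collect more trials. Your calculation implies a standard deviation of about nine points, and sampling noise alone gives you that with 20 trials at 80% correct. Compare the pilot's variance with p(1 − p) divided by trials per rat. If they are close, extra trials will do the work of extra animals.

1. Use a counterbalanced crossover. Aim for about 96 trials per condition, in eight sessions of 12, with 48 hours of washout for a drug or interleaved trials for light. If the standard deviation of the paired differences is seven to eight points, you need about 10 to 13 rats for 80% power.

2. Make the effect bigger. Rats can alternate using the smell, look and feel of the arms, which can hide a spatial deficit. Use a cross maze blocked to form a T, and add sessions where you rotate it unpredictably by 90 or 180 degrees between sample and choice. Keep the start fixed in the room, reward the unvisited room location, and give at least four practice sessions first. The gain is uncertain, but going from seven points to twelve at the same variance cuts even your present design to about ten per group.

3. Add memory load if you can't change the maze. Try a 30 to 60 second delay or closely spaced trials, keeping controls near 80% so there is room to fall.

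4. Reduce the remaining noise. Train to a criterion, such as 80% on three consecutive days, habituate to the treatment procedure, and keep one blinded handler and fixed testing and feeding times. Set histological exclusions in advance.

5. Analyze individual trials with a mixed logistic model, letting the treatment effect vary by rat. If carryover forces separate groups, include baseline accuracy as a covariate.

Try the harder task on the pilot rats first, if you still have them. Then recalculate using a somewhat smaller effect than you observe, since pilots tend to flatter. If you need a control virus group, power for the group by treatment interaction, which takes more rats than the paired comparison.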